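A sample's enzymes can keep working after I collect it, so what I measure partly records the wait. Today's reading gave an example. Golgi-Cox staining soaks brain in metal salts for weeks to reveal neurons. Thawed, unfixed human tissue digests itself when warm, probably before the stain gets in, and ends up looking as though it always had few neurons.

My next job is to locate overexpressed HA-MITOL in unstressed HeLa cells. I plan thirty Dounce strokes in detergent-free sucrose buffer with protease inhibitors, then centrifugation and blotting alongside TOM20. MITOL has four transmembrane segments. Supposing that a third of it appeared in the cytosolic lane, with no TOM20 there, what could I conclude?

My homogenate is unfixed too, and whatever it does before separation will pass for biology. The missing neurons correspond to missing pellet signal, though here the protein moves rather than being digested. Tagged MITOL can detach substantially during fractionation while TOM20 stays, probably because the ATPase p97 keeps extracting it. So I couldn't claim a cytosolic pool in living cells.

I'll add the p97 inhibitor NMS-873 to the lysis buffer at 10 µM, work quickly on ice, and spin at 3,000 × g and then 100,000 × g. Its benefit apart from those spins is unproven, so I'll include a vehicle control. Before assigning any location, I'll image intact cells.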